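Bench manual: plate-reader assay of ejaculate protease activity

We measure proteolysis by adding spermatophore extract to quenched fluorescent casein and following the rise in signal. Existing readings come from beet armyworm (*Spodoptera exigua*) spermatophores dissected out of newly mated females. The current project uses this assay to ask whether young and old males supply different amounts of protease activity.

1. Uncouple each pair gently after five minutes and withdraw the female, since the reader cannot distinguish her enzymes from his.
2. Wait for the male to finish his spermatophore externally, which makes dissection unnecessary. Confirm that both age groups manage this.
3. Collect and freeze with a uniform, short delay, because cleavage occurs even here, implicating male proteases.
4. Omit inhibitors from assay extracts, as they would suppress the signal.
5. Include natural spermatophores and virgin tracts from each sex, because the evidence for male cleavage concerns one protein and may not extend to casein.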